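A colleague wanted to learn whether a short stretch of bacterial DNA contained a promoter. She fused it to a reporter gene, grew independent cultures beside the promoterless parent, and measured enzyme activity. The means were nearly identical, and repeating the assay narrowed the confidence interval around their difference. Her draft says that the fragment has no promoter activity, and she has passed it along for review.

Treating the promoterless parent as zero is customary, but it assumes that adding DNA changes nothing except promoter content. An insert can also reduce read-through, break a junction promoter, or alter the message's stability or translation. If background falls by about as much as a weak promoter contributes, the strains will match. Her narrow interval therefore puts no upper limit on promoter activity.

For now, the draft should say that the fusion is indistinguishable from the no-insert control and that weak activity is unresolved. To go further, she needs a baseline made from the fragment itself.

1. She should find candidate −10 elements on both strands, preferably by mapping starts with sequencing or primer extension.
2. She should disable each with one substitution, retaining length, junctions and regulator sites. For sigma-70, she can change −11 A to T or −7 T to A. Other sigma factors need other changes. Divergent promoters sharing a −10 region may both be lost.
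3. If several promoters face the reporter, she should build each single mutant and one lacking all of them. Only the last is the baseline, because removing one can relieve interference with another.
4. She should assay the intact fusion, mutants and parent together, in the same host background and medium.
5. She should subtract the fully inactivated mean from the intact mean. For independent cultures, she obtains its standard error by squaring the two standard errors, adding them and taking the square root.
6. She should check that a transcript of the expected size appears in vitro and vanishes with mutation, remembering that very weak promoters may yield little.

A reproducible fall on inactivation shows that the fragment is active. Otherwise, she can report no activity detected from the tested elements under those conditions, as she may have missed the promoter. Evidence on the size and direction of background shifts is thin, but comparing her full mutant with the parent will show her own.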